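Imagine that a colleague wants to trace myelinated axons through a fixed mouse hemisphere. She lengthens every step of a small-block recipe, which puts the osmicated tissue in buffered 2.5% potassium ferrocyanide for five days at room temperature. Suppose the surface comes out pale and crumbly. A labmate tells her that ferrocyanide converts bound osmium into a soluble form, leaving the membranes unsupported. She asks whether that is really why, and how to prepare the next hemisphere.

Her labmate's explanation is only a possibility, as the underlying chemistry has not been worked out. What is known is that a separate ferrocyanide bath at room temperature takes osmium out of mouse brain, advancing inward with time, and that very long exposure can disintegrate the tissue.

The weak point in her approach is lengthening every step together. Allowing about four times as long for twice the depth is reasonable for the first osmium bath, but ferrocyanide needs a time chosen for itself. Returning to a brief dip would be a poor remedy, since 90 minutes can leave gradients in blocks just 2 mm thick. Nor should she borrow the 17–22 hours at room temperature that, with more osmium afterward, suits those blocks. Her specimen is far larger.

She should take a fresh hemisphere through a complete protocol validated at that size. One such protocol combines long rinses with 48–72 hours of ferrocyanide at 4 °C. She should keep its temperatures, rinses and subsequent staining exactly as written.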